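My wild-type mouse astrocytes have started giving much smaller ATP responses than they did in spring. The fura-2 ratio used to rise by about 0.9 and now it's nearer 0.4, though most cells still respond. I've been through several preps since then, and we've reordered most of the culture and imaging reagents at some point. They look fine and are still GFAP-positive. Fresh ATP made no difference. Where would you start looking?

My first suspect is the serum lot, but I'd rule out the rig first because that takes only an afternoon. Measure the ratio in calcium-free buffer with EGTA and 5 to 10 µM ionomycin, then with 5 to 10 mM calcium, and compare with any spring calibration. A compressed range points to optics or dye, while a normal one points to the cells. Without a calibration, compare resting ratios and raw 340 and 380 counts in your old files.

- A new serum lot or medium formulation can change receptor expression and store content without affecting GFAP. Split one prep between your current serum and the old lot, or a couple of borrowed ones, for one to two weeks. Match density and days in culture to spring, and check that no growth supplement has changed.

- An ageing lamp or light guide often loses 340 nm output first, shrinking the ratio change. Check lamp hours, exposures, objective and background subtraction. Fura-2 free acid in zero and saturating calcium tests the optics without cells.

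- Poor dye or loading also flattens responses. Try a new vial in dry DMSO at 2 µM for 30 to 45 minutes at room temperature, then allow 30 minutes for de-esterification. Punctate fluorescence suggests dye trapped in organelles, and unusually bright cells may be overloaded.

- The buffer or delivery may have drifted. Make buffer from scratch, check calcium, magnesium, pH and bath temperature, and time the solution exchange with dye, since slow delivery blunts peaks.

If the measurement checks out, run an ATP dose response and, separately, ionomycin in calcium-free buffer to estimate store content. Healthy release with weak ATP responses implicates the receptors or their signalling, while poor release suggests underfilled stores. Test for mycoplasma as well.

Any cells frozen in spring would make your best reference. If a serum lot restores the response, reserve plenty, and meanwhile compare treatments only within a prep.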